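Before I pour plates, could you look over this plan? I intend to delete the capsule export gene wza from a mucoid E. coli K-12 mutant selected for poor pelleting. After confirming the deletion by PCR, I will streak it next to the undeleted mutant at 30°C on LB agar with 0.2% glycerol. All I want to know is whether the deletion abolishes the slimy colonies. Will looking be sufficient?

Yes, the plates will answer that. Appearance goes wrong when you use it to rank capsule gene expression in these K-12 mutants, since under your growth conditions the slimiest expresses least in broth. You are asking only whether slime disappears, which you can see directly. Streak both strains on one plate and incubate until the undeleted mutant is clearly mucoid. If the deletion strain grows as ordinary, nonmucoid colonies, report that the deletion abolishes mucoidy under those conditions. If it remains slimy, report that it does not.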